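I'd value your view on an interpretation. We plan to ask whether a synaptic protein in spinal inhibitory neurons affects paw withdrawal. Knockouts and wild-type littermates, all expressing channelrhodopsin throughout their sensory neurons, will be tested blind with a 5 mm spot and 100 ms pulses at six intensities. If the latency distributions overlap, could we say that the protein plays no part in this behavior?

That would be a broad negative drawn from a single temporal pattern of input. When many inputs arrive in one volley, a circuit may give much the same output despite differences that would count if they arrived gradually.

There is reason to suspect this in your preparation. Pan-sensory mice resemble nociceptor-targeted mice under pulses, but under slow ramps their withdrawals scatter from prompt to very late. One untested explanation is that touch fibers get the chance to inhibit nociceptive signaling. If your protein contributes to that, pulses could miss its role. I can't predict that the knockout will differ, but overlap would support only "no detected effect on pulse-evoked latency".

To go further, test the time course of the light explicitly. Give both genotypes the same 15 s linear ramp, with the maximum set in a pilot so that the faster group withdraws after roughly 1–2 s. Deliver at least seven per mouse, counterbalanced with pulses and separated by two minutes or more. Confirm on video that the paw stays lit during late responses, and treat nonresponses as censored. Compare per-mouse medians and per-mouse coefficients of variation, because the knockout could change consistency while barely shifting typical latency.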